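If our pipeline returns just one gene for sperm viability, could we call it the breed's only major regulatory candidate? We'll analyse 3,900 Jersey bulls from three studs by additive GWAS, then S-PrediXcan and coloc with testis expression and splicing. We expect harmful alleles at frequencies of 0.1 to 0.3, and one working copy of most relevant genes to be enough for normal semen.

A claim of completeness depends on what the search could see, and yours seeks graded effects in a buffered system. Buffering hides the first step of damage, leaving little overall trend to detect.

If one working copy suffices, only homozygotes suffer. Additive coding then preserves under half the chi-square signal at frequency 0.3, and under a fifth at 0.1. Your lone gene could have equally damaging but rarer companions.

Search for them by putting recessive statistics through S-PrediXcan and coloc, which is workable even with dosage-based predictors. Fit 1/0/0 and 0/0/1, choose the lower P value for each variant, and negate the 1/0/0 effects. Use the unthresholded output wherever it outperforms the additive scan. The gene tests' calibration is unknown, so look for inflation between peaks, and count only significant genes with PP.H4 above 0.8.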